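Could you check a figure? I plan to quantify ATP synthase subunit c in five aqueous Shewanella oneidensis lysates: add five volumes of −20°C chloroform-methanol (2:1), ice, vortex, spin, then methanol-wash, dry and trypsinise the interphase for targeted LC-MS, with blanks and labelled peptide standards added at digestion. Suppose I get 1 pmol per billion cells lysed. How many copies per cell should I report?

The conversion is simple: 1 pmol is 6.0 × 10¹¹ molecules, which over a billion cells gives about 600 per cell. That is the cellular abundance only if nearly all the subunit c reaches the digest and releases the measured peptide.

Collecting the interphase works for ordinary proteins because they become insoluble in both liquid phases. Subunit c, however, is a very hydrophobic hairpin of two membrane helices, about 8 kDa in all. It is a classic proteolipid, and 2:1 chloroform-methanol is the traditional solvent for extracting it. Much of it, probably most, should enter the lower chloroform phase that you discard. This could easily cause an error of severalfold or more. Your labelled peptides arrive after that loss, so they cannot correct it, and five lysates could agree closely while all reading low.

Digestion could lower the figure further. Subunit c has few tryptic sites and redissolves poorly once dried, and free peptide standards do not report how completely the protein was cleaved. As a rough check, at about ten c subunits per enzyme, 600 copies would make only 60 ATP synthases per cell, whereas a respiring bacterium would be expected to have hundreds to thousands.

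I wouldn't report a cellular copy number from this preparation. The 600 copies per cell describe only what was recovered from the interphase and are probably a substantial underestimate. Instead, digest detergent-solubilised whole lysate without phase separation, check that peptide release reaches a plateau, and ideally add a known amount of labelled intact subunit c at lysis. If you have already extracted samples, dry and analyse the chloroform phase too, since that is where I expect the missing protein to be.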